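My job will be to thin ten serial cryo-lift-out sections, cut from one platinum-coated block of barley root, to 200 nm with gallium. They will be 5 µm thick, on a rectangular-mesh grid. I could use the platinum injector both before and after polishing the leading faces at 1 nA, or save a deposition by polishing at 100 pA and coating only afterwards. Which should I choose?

The routes differ in what the smoothing cut meets first. If that surface is exposed, its bumps probably print through as furrows, and anything deposited afterwards follows them. My section tops will be fresh cuts, whatever was on the block. So the second route risks patchy platinum and streaked lamellae, and low current isn't enough to prevent that.

I'll take the first, aiming the early deposition at the tops. That means about 20 seconds of organometallic platinum with the grid square to the injector, a 1 nA polish through this cap with the grid square to the beam, and about 60 seconds on the faces at 10°. Not every lab sees the benefit, so I'll check one section for a furrow-free face and, by cryo-TEM, a continuous platinum band.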